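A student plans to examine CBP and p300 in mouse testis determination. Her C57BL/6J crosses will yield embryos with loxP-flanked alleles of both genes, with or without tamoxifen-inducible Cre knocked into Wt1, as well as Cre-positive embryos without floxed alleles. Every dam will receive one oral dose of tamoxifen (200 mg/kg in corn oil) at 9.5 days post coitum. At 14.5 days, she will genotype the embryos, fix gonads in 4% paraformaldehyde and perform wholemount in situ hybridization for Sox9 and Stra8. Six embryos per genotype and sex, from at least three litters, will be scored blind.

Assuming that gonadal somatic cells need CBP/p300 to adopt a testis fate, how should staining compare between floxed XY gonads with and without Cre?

The prediction depends first on whether deletion precedes the fate decision. Wt1 is active in the coelomic epithelium and urogenital ridge at about 9.5 days, and a large oral dose of tamoxifen drives recombination over roughly the next day or two. Sry peaks near 11.5 days, with Sox9 rising around then, so there is reasonable time for CBP and p300 to decline. Some cells will probably escape deletion of all four alleles. To conceal the phenotype, however, they would have to be numerous enough to build an essentially normal testis. Residual Sox9 patches or ovotestes are more likely.

A second concern is that the Cre knock-in disrupts one Wt1 copy on a background sensitive to XY sex reversal. Heterozygosity alone ordinarily permits testis development, and the Cre-positive embryos without floxed alleles test this directly. Tamoxifen at this dose can also cause embryo loss or malformations, but littermates share the exposure, so it should not create a sex reversal dependent on both Cre and the floxed alleles.

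The markers suit the stage. At 14.5 days, Sertoli cells express Sox9, while testicular CYP26B1 degrades retinoic acid and keeps Stra8 off in germ cells. If the soma fails to become testis, that protection is lost and even XY germ cells switch on Stra8.

Floxed XY gonads with Cre should therefore show reduced or absent Sox9 and ectopic Stra8, resembling XX gonads, and may be smaller. Where reversal is partial, Sox9 should tend to persist centrally, with Stra8 towards the poles. Floxed XY gonads without Cre should show strong Sox9 in testis cords and little or no Stra8, as should the Cre-only XY controls.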